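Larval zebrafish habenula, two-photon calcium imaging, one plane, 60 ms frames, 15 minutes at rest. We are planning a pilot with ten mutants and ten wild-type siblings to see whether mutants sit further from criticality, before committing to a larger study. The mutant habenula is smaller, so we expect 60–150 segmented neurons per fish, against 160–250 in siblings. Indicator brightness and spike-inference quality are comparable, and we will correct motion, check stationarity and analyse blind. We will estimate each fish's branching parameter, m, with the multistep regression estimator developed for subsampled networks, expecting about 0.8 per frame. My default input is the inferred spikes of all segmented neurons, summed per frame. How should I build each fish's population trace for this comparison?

If mutants sit further from criticality, their population autocorrelation should decay faster and give a lower m. The concern is whether the same result could arise with unchanged dynamics.

Recording length is an unlikely cause. An m of 0.8 implies a decay time of about 270 ms, so 15,000 frames span thousands of correlation times. Motion, drift and analyst bias are addressed, and comparable brightness and inference quality argue against a difference in per-cell measurement.

That leaves neuron count, which separates the genotypes completely. The estimator appears to cover this, since subsampling an ideal branching process scales the lagged correlations by a constant and leaves their decay intact. But that protection requires whatever is private to each neuron to be uncorrelated across frames, or to decay at the network's own rate. Inferred spikes need not comply, because cells burst and inference errors spread over neighbouring frames.

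The autocovariance of a sum of N neurons contains N single-cell terms and N(N−1) pairwise terms. The balance between private and shared timescales therefore shifts with N. For illustration, with a mean pairwise correlation of 0.01, the two contributions are about equal at 100 neurons, whereas the shared one is twice as large at 200. If the private component decays faster, the smaller population yields a lower fitted m, which is exactly the predicted mutant phenotype. With a decay lasting only four or five frames, there is little room to discard contaminated early lags.

The size of this bias is unmeasured, but nothing stated excludes it. Equal inference quality still leaves the same errors weighted differently, and adjusting for count afterwards would be unreliable because the ranges do not overlap. Equalizing counts costs some precision, but repeated draws recover part of that without further imaging.

I would therefore replace the all-neuron default with traces summed from the same number of randomly chosen neurons in every fish, set by the smallest count, probably about 60. Fit a few hundred draws separately over the same lags and average them to obtain one m per fish. As a single check, plot m against subset size within the siblings to see how much difference count alone produces. Base the decision on the larger study on the count-matched comparison.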